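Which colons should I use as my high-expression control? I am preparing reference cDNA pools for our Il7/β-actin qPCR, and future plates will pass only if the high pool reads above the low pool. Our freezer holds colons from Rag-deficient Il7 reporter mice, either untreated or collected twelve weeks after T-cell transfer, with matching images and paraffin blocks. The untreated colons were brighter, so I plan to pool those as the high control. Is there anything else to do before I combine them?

Run Il7/β-actin on each colon before pooling, and assign the labels from those values. Your dim recipients may be the higher group, in which case your rule would reject good plates.

Untreated mice have surplus IL-7, which expands the epithelium producing it and makes the organ bright. T cells reverse that expansion. The loss largely disappears from qPCR because epithelial β-actin leaves along with epithelial Il7. Meanwhile, IL-7 consumption by the T cells seems to lift receptor-dependent repression of the gene, so the ratio can go up.

As a cross-check, count producers per crypt in your blocks to estimate relative producer number. Divide the recipient-to-untreated light ratio by the corresponding producer ratio. A value above one predicts higher qPCR readings in recipients. Look for colitis too, because leukocyte RNA can dilute Il7.

Reports from other labs are mixed, so let your own samples settle the order. Any rise will probably be modest. If it is close to your plate-to-plate variation, make controls from defined amounts of template instead.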